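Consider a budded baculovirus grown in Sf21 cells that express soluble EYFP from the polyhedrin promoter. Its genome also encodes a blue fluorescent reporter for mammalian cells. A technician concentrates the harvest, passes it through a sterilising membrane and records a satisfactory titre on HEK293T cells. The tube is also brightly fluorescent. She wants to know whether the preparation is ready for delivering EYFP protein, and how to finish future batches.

Blue cells arise from delivered genomes. If V mL of stock turns 10% of N cells blue, the titre is approximately T = 0.1N/V.

Early yellow signal arises from EYFP enclosed between envelope and nucleocapsid. Let c be the deliverable cargo per transducing unit. A volume v gives a dose m = Tv/N, so below saturation the background-subtracted yellow signal Y is proportional to mc.

T contains no information about c. Neither does tube brightness, since escaped EYFP still glows. Filtering concentrated virus can sharply lower c while nearly sparing T, so her measurements cannot establish readiness.

For treated and untreated halves of one stock at equal m, dose cancels:

Fraction of delivery retained = Y(treated)/Y(untreated).

Measure Y by flow cytometry at 4–8 hours, and confirm matching blue expression at 24 hours. No general value for this fraction is known, so each handling step needs its own measurement.

To preserve c, she should filter only the dilute supernatant through 0.45 µm PVDF, then concentrate and aliquot aseptically, culturing a sample to check for contamination.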